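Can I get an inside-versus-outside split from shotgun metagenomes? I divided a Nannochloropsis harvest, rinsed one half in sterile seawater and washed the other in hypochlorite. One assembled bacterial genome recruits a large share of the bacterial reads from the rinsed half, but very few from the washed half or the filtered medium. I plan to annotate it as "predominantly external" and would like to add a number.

**Best answer:** Those libraries support neither the number nor the label. Shotgun reads depend on surviving DNA just as amplicons do. Bleaching can cut an endosymbiont's share from around one read in three to fewer than one in twenty, possibly by damaging DNA inside the host or removing an abundant extracellular stage. Surface bacteria fall too, and the evidence is too sparse to supply a correction. Report both shares and annotate it as closely associated, location unresolved, pending confocal imaging with a specific hybridization probe and an antisense control.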